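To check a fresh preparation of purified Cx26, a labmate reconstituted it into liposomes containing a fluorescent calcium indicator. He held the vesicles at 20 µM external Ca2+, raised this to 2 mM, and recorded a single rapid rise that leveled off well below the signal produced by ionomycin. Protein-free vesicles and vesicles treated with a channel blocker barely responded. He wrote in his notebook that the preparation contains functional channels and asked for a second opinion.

Compare the rise with the protein-free and blocked controls, after subtracting each baseline and dividing by each ionomycin response. A clear excess, as he describes, supports his conclusion. In living keratinocytes, a lone early response after 20 µM preincubation would raise concern, because such deprivation can eliminate the delayed wave that supplies most of the integrated signal. Liposomes have no cellular machinery to generate that wave, so one rapid rise is expected. He can keep his buffer and use the preparation.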